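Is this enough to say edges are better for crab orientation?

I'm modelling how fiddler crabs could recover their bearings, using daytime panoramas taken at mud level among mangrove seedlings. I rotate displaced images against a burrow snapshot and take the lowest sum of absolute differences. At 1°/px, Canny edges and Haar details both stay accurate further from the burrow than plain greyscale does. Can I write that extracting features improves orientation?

Not yet. Bright sky against dark seedlings can dominate greyscale differences, tying your match to nearby outlines that shift quickly. Both your filters remove uniform sky for free.

Mask the sky, set it to zero in the snapshot and every displaced image, and keep the remaining intensities. Check that shiny mud is spared and skyline contrast falls, then rerun. This alone can bring pixels level with edges and past wavelets at your resolution. Claim an improvement only for features that beat this version. Wavelets are likelier to do so at 0.5°/px, which preserves fine distant detail.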